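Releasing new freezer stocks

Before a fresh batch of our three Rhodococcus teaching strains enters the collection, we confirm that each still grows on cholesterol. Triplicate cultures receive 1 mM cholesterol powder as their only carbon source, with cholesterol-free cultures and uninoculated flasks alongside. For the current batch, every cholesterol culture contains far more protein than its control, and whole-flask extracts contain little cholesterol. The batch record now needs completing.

1. Look for cultures that failed to grow. Delivery matters when a steroid gives a negative, because a capable strain may need specifically methyl-β-cyclodextrin or tyloxapol. Every strain in this batch grew on plain powder, so there is no negative to explain. Proceed with routine scoring, without carrier tests.

2. Subtract the protein in the cholesterol-free control from that in each test culture. This accounts for the inoculum and any nutrients carried over with it.

3. Calculate the fraction consumed as 1 − (cholesterol in culture ÷ cholesterol in the uninoculated flask). This allows for losses during incubation and extraction.

4. Mark all three strains as growing on cholesterol as sole carbon source. Growth and consumption coincide across replicates, and a single reproducibly successful formulation is sufficient. Further formulations could not overturn that finding.

5. Write "1 mM cholesterol, powder, no carrier" beside each result, so that the next user can reproduce it. The entry certifies cholesterol only.

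6. Release the stocks, since they have met the purpose of the check.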